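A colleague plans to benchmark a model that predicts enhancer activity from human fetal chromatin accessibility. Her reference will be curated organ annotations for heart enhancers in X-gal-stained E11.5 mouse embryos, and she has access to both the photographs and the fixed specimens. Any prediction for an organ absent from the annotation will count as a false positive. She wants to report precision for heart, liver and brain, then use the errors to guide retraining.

The liver labels need checking before they can serve as truth. Certain heart-annotated enhancers that are accessible in human fetal liver also stain the mouse liver. With mm101, for example, the stain lies in sinusoidal cells resembling erythroblasts. The support consists of expert inspection and unquantified images of single embryos, so she cannot assume any particular error rate. However, each missed liver could turn a correct prediction into a false positive.

The most valuable step is the first one below.

1. Rescore the whole mounts specifically for liver, with annotations and predictions hidden. Enhancers accessible in fetal liver are the first to try, but that screen has unknown reliability. Include inaccessible ones too, since they may still be active and checking only the model's picks would favour the model. Do not infer liver activity from heart stain alone.
2. Choose a few embryos that still look negative. Sections can show liver stain, but whether they add anything to careful rescoring remains to be tested.
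3. Process a known liver-positive embryo and a stained nontransgenic embryo alongside them.
4. Embed without xylene, as a precaution against dissolving the stain. Dehydrate through 80%, 95% and three changes of 100% ethanol. Then wash in 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Allow 20 minutes for each step.
5. Cut 5 µm sections and image them in bright field and with H&E. Accept the run only if the positive liver keeps its blue and the nontransgenic liver has none.
6. Compare the sections with the blind scores.

If reporter-specific stain appears only in sections, she should section such embryos before counting their livers as negative. If the two readings agree, she can use the rescored whole mounts and reserve sections for doubtful patterns. She should calculate liver precision and retrain only after settling those labels.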